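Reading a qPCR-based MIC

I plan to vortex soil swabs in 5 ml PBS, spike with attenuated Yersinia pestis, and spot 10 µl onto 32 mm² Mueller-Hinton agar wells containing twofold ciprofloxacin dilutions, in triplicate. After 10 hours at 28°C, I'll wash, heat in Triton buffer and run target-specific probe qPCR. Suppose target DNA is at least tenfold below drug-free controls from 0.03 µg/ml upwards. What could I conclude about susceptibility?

Let's start with what the signal measures. Every well receives the same inoculum, and DNA from inhibited or dead cells still amplifies, so a tenfold gap mainly reflects growth in the controls that the drug prevented. We need about 3.3 doublings to open that gap. With a rough doubling time of 1.5 to 2 hours at 28°C, ten hours allows this even after a short lag.

Now we add the soil organisms, some of which grow faster. Could they crowd out our target or swamp its detection? The specific probe should ignore their DNA, and a 10 µl spot carries only one five-hundredth of the swab suspension, so competition over this short incubation is probably modest. More tellingly, it should be strongest in the drug-free wells, where it would shrink the gap we observed. To fake susceptibility, the flora would have to suppress the target about tenfold specifically in drug-containing wells, at every concentration from 0.03 upwards. That is unlikely, although a small effect could move a borderline endpoint by one dilution.

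We might also wonder about humic substances inhibiting PCR in a crude Triton lysate. A false tenfold drop requires a delay of about 3.3 cycles confined to the drug wells. Since all wells receive the same soil suspension and processing, inhibition should shift them together and largely cancel.

So we can conclude that the spiked strain is ciprofloxacin susceptible, with a qPCR-based MIC of 0.03 µg/ml if the next lower dilution fails the tenfold criterion, or at most 0.03 if that was the lowest tested. This is typical of susceptible Y. pestis and about three dilutions below the 0.25 µg/ml broth microdilution breakpoint, so a one-dilution difference between methods would not change the category. The result shows growth inhibition of this strain in this soil matrix, without establishing killing.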